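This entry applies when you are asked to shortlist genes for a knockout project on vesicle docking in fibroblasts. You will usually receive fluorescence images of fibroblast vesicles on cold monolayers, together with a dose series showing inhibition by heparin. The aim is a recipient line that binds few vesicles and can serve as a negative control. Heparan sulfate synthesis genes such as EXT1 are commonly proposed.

1. Test heparan sulfate (HS) removal before ordering guides. Heparin binds more promiscuously than HS and can inhibit attachment even when HS is a barrier. Your intended negative control could bind extra vesicles.
2. Calibrate imaging on digested samples, with linearity across 0.1 to 5 times mock. This matters most, because stripping fibroblasts or their vesicles can boost binding around 2- to 2.5-fold, which saturation would conceal.
3. Digest cells with heparinases I and III (1.2 and 0.6 milliunits/mL, one hour, 37°C). Include mock and chondroitinase controls for specificity, and stain to verify removal.
4. Bind equal vesicle doses for an hour at 4°C to suppress uptake. Wash, fix, and measure fluorescence per nucleus.
5. Compute exp(mean(ln(treated/mock))) over independent pairs, and t-test the logs against zero.
6. Shortlist HS genes only if binding drops. If it rises, screen matrix proteins such as fibronectin and collagen I for better targets.
7. Repeat for each vesicle source and recipient, because published results point both ways.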